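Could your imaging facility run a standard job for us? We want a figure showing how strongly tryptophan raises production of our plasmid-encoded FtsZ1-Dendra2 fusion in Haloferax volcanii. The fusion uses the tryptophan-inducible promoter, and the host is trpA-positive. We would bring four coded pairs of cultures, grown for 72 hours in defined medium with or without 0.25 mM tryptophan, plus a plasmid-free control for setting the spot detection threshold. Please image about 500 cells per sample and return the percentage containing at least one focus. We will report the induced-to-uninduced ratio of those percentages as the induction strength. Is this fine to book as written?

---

Where does the fusion go once it is made? It joins native FtsZ1 at the division site. That gathers even a small supply into a bright ring or spot. What happens when a cell makes ten times more? The structure may brighten, or the excess may spread through the cytoplasm or clump. Either way, the cell still counts once.

Will the uninduced cells be empty, then? I doubt it. The promoter is fairly tight, but the plasmid is present in multiple copies. A trpA-positive host also makes its own tryptophan, so leaving it out of the medium does not remove it from the cell. I expect some basal fusion, quite possibly enough to mark many cells.

Does the plasmid-free control solve this? It handles autofluorescence, but basal fusion foci are real and can pass that threshold. Are coding and sample size adequate? Yes, but they cannot recover brightness that the scoring throws away. Suppose 70% of uninduced cells and 90% of induced cells have a focus. The ratio is about 1.3, whether the protein rose twofold or twentyfold.

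What do 72 hours add? The cultures may be stationary by then, and they may have consumed much of the added tryptophan. Ring frequency also depends on growth state. Both could blur the difference further, though I cannot say by how much.

I am sure that this ratio does not measure fold production, and I think it will probably understate it badly. So I would not book the job as written. Keep the four coded pairs, but bring them in exponential growth at matched density. Ask for mean Dendra2 fluorescence over each whole cell, at identical, unsaturated settings, with the plasmid-free value subtracted. Report both intensities and their ratio as the induction result.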